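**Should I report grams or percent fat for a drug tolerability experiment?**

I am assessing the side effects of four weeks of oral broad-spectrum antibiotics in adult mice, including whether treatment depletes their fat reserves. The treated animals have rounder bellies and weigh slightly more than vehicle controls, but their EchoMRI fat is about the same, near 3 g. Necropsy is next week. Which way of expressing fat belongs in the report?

**Best answer**

Neither can show that reserves are preserved. Antibiotics often enlarge the caecum, which may explain those bellies. In germ-free mice, caecal contents can account for anything from a little to roughly half of the scanned fat. That affects grams as well as percentages, and it is too erratic for a correction factor. Whether antibiotics produce the same error is unconfirmed, but it could mask the very loss you are looking for.

Make depot weights your main endpoint. At necropsy, one worker weighs the mouse and removes and weighs the unemptied caecum. A second, who sees neither the treatment label nor the caecum, dissects inguinal, visceral and interscapular brown fat to preset landmarks. Compare each in grams, with live lean mass as a covariate if you need size adjustment. Describe the result as an index, since some fat stays behind.

Don't rely on deducting the caecum from body weight, which changes only the denominator. Caecum-free rescans bring their own artefact and can increase control readings.

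To check your own animals, plot scanner fat against total dissected fat and look for an upward shift or extra scatter with treatment.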